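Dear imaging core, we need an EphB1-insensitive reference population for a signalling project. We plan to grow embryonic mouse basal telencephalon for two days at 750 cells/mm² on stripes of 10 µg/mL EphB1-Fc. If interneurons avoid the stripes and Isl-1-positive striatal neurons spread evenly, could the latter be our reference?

Dear colleagues, you would be certifying one population with a stimulus validated on another. Thresholds differ, so a real response can register as nothing. A weakened bacterial CRISPR defence, for instance, can fail a phage test while still rejecting plasmids, probably because repeated infection overwhelms partial protection.

Your striatal neurons would likewise be misclassified. They detect EphB1 even at that dose, so your reference would itself be signalling.

A coating that repels interneurons can be too weak to halt their neighbours. Before calling any cells insensitive, compare 10 µg/mL plus 30 µg/mL clustering antibody with 50 µg/mL plus 80 µg/mL, each against matched Fc-only stripes. Expect striatal accumulation at the higher dose, and plan on another reference.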